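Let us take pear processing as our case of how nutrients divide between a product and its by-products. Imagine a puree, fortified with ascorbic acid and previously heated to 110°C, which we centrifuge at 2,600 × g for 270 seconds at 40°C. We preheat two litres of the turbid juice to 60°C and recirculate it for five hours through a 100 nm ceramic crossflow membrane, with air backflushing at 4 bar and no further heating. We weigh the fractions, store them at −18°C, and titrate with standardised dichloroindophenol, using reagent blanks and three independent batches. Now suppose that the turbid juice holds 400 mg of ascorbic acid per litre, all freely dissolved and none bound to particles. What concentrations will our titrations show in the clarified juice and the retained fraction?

Let's start with the membrane. Ascorbic acid is far smaller than a 100 nm pore, so separation alone would leave about 400 mg per litre in the liquid on both sides. But that assumes it survives five hours of processing.

We have 2.3 mM ascorbic acid, against roughly 0.2 mM oxygen in air-saturated juice. In a sealed system, we could lose only about 10 to 20%. Here, though, we keep injecting air, and roughly half a litre contains enough oxygen to oxidise the whole batch. Heating to 110°C disabled the oxidases, but trace copper and iron in pear still catalyse oxidation. The juice will cool, although pumping slows that cooling. Even a rate of 0.15 to 0.5 per hour, a rough range for warm, aerated juice, removes half to nine tenths in five hours.

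Now we check the titration. Dichloroindophenol suits fresh, pale, acidic extracts, where the vitamin is mostly reduced and little else reacts with the dye. Pear juice is pale enough, and heat-formed reductants should add little against 400 mg per litre. However, our oxidised vitamin is invisible to the dye, and neither blanks nor freezing will restore it.

So we should expect both fractions to read well below 400 mg per litre, plausibly under half and possibly close to zero, with the exact values needing measurement. The retentate may be lower, since early permeate escapes further recirculation. That shortfall would reflect oxidation rather than partitioning. To study separation, we should backflush with nitrogen, blanket the tank, and sample over time into metaphosphoric acid.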